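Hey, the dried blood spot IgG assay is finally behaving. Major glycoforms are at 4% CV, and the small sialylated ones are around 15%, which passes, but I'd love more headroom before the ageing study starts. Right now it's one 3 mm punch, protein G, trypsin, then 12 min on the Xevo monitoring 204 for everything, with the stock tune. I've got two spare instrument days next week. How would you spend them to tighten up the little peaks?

I'd spend the first day getting more ions counted for the small peaks and the second proving the gain. With the majors at 4%, your prep is probably sound and weak signal is the likeliest limit.

Start with six injections of one pooled digest. If the small peaks still vary by nearly 15%, work through these in order:

- Schedule the transitions around each subclass and give the minor forms most of the dwell time, perhaps 50 to 100 ms against 10 to 20 ms for the majors. Keep 12 to 15 points across each peak, and leave room for retention drift.
- Compare doubly and triply charged precursors, then test 138, 366 and 274 against 204, stepping collision energy by 3 to 5 eV for each. Choose on signal to noise and repeatability, since 204 may be biggest without being cleanest.
- Tune the source on a sialylated glycopeptide, as stock settings can strip sialic acid. On a StepWave Xevo, heat and gas can drive this even when the cone makes no difference, so vary desolvation temperature (300 to 450 °C), desolvation gas (from your current flow down to about 400 L/h) and capillary voltage together. Aim for strong parent signal with little of the desialylated form at the parent's retention time. Try cone voltages of 20 to 40 V too, since short tryptic glycopeptides may still respond.
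- Inject twice as much, checking that peak shape holds and the majors stay linear. Saturating them would inflate every minor percentage.

If those first injections are already tight, say 5%, put the time into the prep instead. Neutralise or dry the protein G eluate promptly, avoid warming it in acid, and keep digestion time fixed. A second punch is the fallback if you're simply short of material.

On day two, alternate the old and new methods on six to eight independent preps of one donor's spots, made beforehand. Include a donor with low sialylation, since older participants will tend to sit there, and reinject the pool overnight to check autosampler stability. Use fixed integration settings, because baseline placement matters a lot for small peaks.

Around 10% across full preps would be a worthwhile win. Lock the method there, and freeze enough QC spots with desiccant to cover every study plate.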